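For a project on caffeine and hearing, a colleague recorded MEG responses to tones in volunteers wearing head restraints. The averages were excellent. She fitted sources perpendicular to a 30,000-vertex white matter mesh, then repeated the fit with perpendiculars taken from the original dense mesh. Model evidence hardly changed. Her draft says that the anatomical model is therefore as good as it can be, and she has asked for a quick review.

That conclusion would mistake an undetectable change for proof that the orientations are right. Dense-mesh normals, like patch averages, turn white-surface dipoles about 10°, short of the roughly 15° MEG can distinguish. Directions joining paired white and pial vertices turn them about 25° and are likely to fit better. She should preserve the pairs during decimation, normalize each pial-minus-white vector, recompute the lead fields, and invert again. The benefit is not established for auditory responses, so she should look for a free energy increase above 3 in each volunteer.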